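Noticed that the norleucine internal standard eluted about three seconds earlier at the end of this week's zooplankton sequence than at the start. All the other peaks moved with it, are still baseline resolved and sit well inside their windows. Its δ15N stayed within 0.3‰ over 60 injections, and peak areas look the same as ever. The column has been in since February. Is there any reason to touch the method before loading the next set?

No, leave the method alone and load the next set. Three seconds over 60 injections is ordinary drift, and the things that affect your results are all fine: the peaks are resolved, the areas are steady and norleucine δ15N is holding within 0.3‰.

When all the peaks move together like this, it usually reflects a tiny change in carrier flow or gradual column ageing. A column installed in February doesn't need trimming or replacing while it performs this well.

Run your usual amino acid standard at the start, confirm that the peaks still fall inside their windows, and note the norleucine retention time in the log. If the drift eventually brings peaks near the window edges, just recentre the windows, and check that any timed backflush switching still clears the first and last peaks.

I'd only investigate if retention times jumped suddenly, peaks began tailing or merging, areas fell, or the standards moved outside your usual limits. In that case, start with a leak check and a fresh septum and liner.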